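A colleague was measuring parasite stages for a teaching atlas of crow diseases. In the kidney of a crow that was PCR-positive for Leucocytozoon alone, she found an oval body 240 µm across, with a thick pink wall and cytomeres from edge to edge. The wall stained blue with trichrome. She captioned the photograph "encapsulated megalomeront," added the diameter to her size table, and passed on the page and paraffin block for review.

The caption is premature, because the capsule could be a vessel wall. Both take up collagen stains, and ordinary meronts, usually under 50 µm each, can pack a vessel into a mass this large. Nothing described shows a central body, the greatly enlarged host nucleus of a megalomeront.

Return to the block and cut adjacent 2 µm sections for H&E and alpha-smooth muscle actin immunohistochemistry, with normal renal vessels as controls. Look for labeled muscle or pericytes in or just around the wall. Then look for a cellular lining, erythrocytes within an intact wall, and vascular branches. Several features must agree, since capsular myofibroblasts can express actin and ruptured megalomeronts can admit blood.

If labeling and anatomy both indicate a vessel, change the caption to "intravascular meront cluster" and list 240 µm as a cluster diameter. Keep "megalomeront" if further levels show one enlarged host cell with a central body. Otherwise, leave the stage undetermined. These criteria rest on very little material, all from owls, so photograph each supporting feature in the crow.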